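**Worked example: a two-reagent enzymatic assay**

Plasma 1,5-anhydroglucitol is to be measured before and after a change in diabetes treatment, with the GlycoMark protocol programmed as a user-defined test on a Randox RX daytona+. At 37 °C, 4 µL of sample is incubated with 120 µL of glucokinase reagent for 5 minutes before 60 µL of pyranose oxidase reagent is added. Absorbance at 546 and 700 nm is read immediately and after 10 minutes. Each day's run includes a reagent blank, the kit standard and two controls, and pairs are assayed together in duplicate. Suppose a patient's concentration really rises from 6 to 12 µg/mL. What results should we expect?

I start with 1,5-anhydroglucitol in plasma, where it is stable, soluble and barely metabolised, so little is lost before pipetting. In the first reagent it stays available while glucokinase converts glucose to glucose-6-phosphate, which pyranose oxidase ignores. Could glucose be left behind? It is in roughly hundredfold or greater excess, and might differ between visits, but this step is designed to clear diabetic concentrations, and it gets its full five minutes at 37 °C.

Next, pyranose oxidase oxidises the analyte and releases peroxide, which peroxidase turns into dye. Nothing is transferred or washed away. Any incomplete conversion applies to the standard too, while the initial reading and the 700 nm correction remove most background colour and turbidity.

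Finally, I wonder whether a different analyser could distort the number. Differences in path length or delivered volume largely cancel through calibration on that same instrument, and the controls would expose a substantial bias. I would expect residual errors of roughly a few percent, mostly shared within each pair and far too small to disguise a doubling.

I expect about 6 and 12 µg/mL, each within roughly 5 to 10%, showing a clear twofold rise consistent with fewer recent glucose excursions above the renal threshold.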